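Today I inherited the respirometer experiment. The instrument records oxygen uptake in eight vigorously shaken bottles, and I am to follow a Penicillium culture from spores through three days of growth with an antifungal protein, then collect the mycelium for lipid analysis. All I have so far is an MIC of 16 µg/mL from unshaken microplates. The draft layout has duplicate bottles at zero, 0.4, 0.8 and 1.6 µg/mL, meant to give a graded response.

Even my lowest dose is MIC/40, so I could get six flat traces and nothing to extract. Shaken cultures dosed as spores can fail at around a sixtieth of the plate MIC, and barely grow at half that dose. The evidence is narrow, so I must find my own threshold.

My first run will use the final bottle settings, with one control and seven twofold dilutions from 1 to about 0.016 µg/mL. I will weigh each harvest, shift the range if necessary, and repeat a partly inhibitory dose before adopting it.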